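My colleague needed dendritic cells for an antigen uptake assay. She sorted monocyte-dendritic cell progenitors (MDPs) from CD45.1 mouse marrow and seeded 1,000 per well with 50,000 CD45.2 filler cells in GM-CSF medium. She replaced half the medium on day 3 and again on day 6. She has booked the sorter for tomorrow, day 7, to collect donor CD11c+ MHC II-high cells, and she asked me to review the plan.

Her booking is right, and she should keep it.

The usual harvest at days 6–9 goes wrong when a GM-CSF culture starts from granulocyte-monocyte progenitors, or from similarly slow cells such as FLT3-negative common myeloid progenitors. Their dendritic cells peak after the second week and call for a three-week culture. She seeded MDPs, however, and MDP-derived dendritic cells peak by about day 7. The filler marrow contains slower progenitors, but their offspring carry CD45.2 and will be excluded from her sort. Waiting another fortnight would only take her past the peak of the cells she wants.

Tomorrow she should pipette gently to recover floating and loosely attached cells, leaving the adherent macrophages in the wells. She should then sort live, CD45.1-positive, CD11c+ MHC II-high cells as planned. If she includes CD32b in the panel, she can expect most of these dendritic cells to be negative, which is normal for MDP offspring at this age. The cells can go straight into her uptake assay.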